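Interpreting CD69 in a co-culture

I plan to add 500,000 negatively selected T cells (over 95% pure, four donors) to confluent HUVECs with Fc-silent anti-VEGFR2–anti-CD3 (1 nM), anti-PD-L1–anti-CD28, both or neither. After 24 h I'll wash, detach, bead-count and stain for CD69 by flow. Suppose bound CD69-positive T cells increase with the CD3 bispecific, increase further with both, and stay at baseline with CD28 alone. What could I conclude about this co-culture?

I'm using a readout established largely on blood lymphocytes in suspension, often with accessory cells present. It relies on low resting CD69, a way to cluster CD3, and recovery of the cells being measured. Do I have those here? Negative selection leaves the T cells largely untouched, and 24 hours suits CD69 induction.

I do wonder whether removing monocytes, B cells and NK cells makes the response an artefact. Conventional soluble anti-CD3 depends on Fc receptor-bearing cells for clustering, but this bispecific is designed to use VEGFR2 on the HUVECs instead. Silencing its Fc also makes the few remaining accessory cells an unlikely explanation. Other leukocytes might alter the size of the response in blood, but their absence cannot invalidate a difference between arms that share the same preparation, and my question concerns this co-culture.

Recovery is a little different from a suspension assay, because washing selects for adherent cells. A higher count could reflect more cells sticking, a greater fraction expressing CD69, or both. That would matter if I claimed stronger activation per cell, but it doesn't undermine a count of bound, activated cells. The same data will give me total bound T cells and their CD69-positive percentage.

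Could the allogeneic HUVECs be activating the T cells themselves? Resting HUVECs are weak stimulators over one day, and any such background is present in the antibody-free wells too.

I would conclude that the CD3 bispecific increases the number of activated T cells bound to the endothelium, and that the PD-L1–CD28 bispecific enhances this while having no detectable effect alone on that readout. This is the pattern expected of costimulation that depends on a CD3 signal, although it doesn't separate CD28 signalling from any contribution of PD-L1 blockade.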